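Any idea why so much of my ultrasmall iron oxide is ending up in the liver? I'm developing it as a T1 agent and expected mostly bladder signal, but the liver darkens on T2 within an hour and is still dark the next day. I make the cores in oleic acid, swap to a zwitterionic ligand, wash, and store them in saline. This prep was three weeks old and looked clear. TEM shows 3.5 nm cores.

Most likely the particles have formed small clusters during three weeks in saline. Renal filtration needs a hydrodynamic diameter below roughly 6 nm, and clusters of a few tens of nanometers look perfectly clear but get taken up by Kupffer cells. TEM core size won't rule this out. Use a fresh prep, store it in water or dilute buffer at 4 °C, and make it isotonic just before injection.

Next is incomplete ligand exchange. Residual oleate leaves hydrophobic patches that bind proteins, so even fresh particles go to the liver. A second exchange with a large excess of ligand, followed by thorough purification, usually helps. The third possibility is ligand loss through repeated washing or, with a catechol anchor, oxidation. For that, wash less aggressively and store in the dark under inert gas.

To separate these, run the old prep and a fresh one by size exclusion chromatography, before and after an hour in serum at 37 °C. If only the old prep elutes early, storage is the problem. If the fresh one is already large, fix the exchange. If it grows only in serum, the coating is patchy or being displaced. DLS is a quick first check in buffer, but serum proteins overlap with particles this small. Compare r2/r1 at the same field too, since clustering raises it.

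For the next mice, inject the freshly isolated small fraction, as a 0.22 µm filter won't remove these clusters. Take baseline images, follow the kidneys and bladder with T1 weighting through the first hour, and map liver R2 at 1 and 24 hours. Collect urine for iron measurement against undosed controls, because a modest fraction of the dose can darken the liver and clearance may be better than it looks.

If fresh, serum-stable particles still clear poorly, try cores of 2.5 to 3 nm, since yours are near the cutoff once coated.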